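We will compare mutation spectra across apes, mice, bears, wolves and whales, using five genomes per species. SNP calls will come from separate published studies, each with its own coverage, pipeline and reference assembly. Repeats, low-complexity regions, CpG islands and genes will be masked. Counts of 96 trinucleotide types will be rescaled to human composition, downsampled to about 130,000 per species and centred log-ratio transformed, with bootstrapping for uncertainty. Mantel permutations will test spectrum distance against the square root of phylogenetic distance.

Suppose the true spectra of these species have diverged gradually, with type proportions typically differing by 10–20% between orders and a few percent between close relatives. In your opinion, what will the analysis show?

The Mantel statistic responds to whether more distantly related species have more dissimilar proportions of called SNP types. Those proportions reflect mutation, but also counting noise and calling errors. With no inherited divergence and no structured errors, close relatives would be no more alike than distant ones, and the correlation would lie near zero.

Separate studies could supply a false signal, because relatives may share a pipeline, similar coverage or a reference assembly. However, missing variants evenly across types leaves log-ratios unchanged, so only type-specific errors matter. Masking removes much of the troublesome sequence, and rescaling corrects for differing trinucleotide content. To rival the stated divergence, the remaining errors would have to shift many types by roughly 10–20%, and also follow the tree. In reasonably filtered data, shifts of a few percent, with larger ones in a few error-prone types, are more plausible. These could displace one species or exaggerate the similarity of a pair from the same study, but are unlikely to create or erase the overall pattern.

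Counting noise could instead hide the signal. Spreading 130,000 SNPs over 96 types gives about 1,350 per type, for a Poisson error of roughly 3%, rising to perhaps 5–10% for rare types. This is comparable to the differences between close relatives, but mostly well below those between orders, and each distance pools all 96 types.

The analysis should therefore show a clear, significant positive correlation between spectrum distance and the square root of phylogenetic distance, the scaling expected when small changes accumulate like a random walk. Species should group largely by order, and that pattern should survive bootstrapping. Distances between the closest relatives will be somewhat inflated by noise and study effects, so their fine ordering will be less reliable, but the overall signal will mainly reflect real divergence.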